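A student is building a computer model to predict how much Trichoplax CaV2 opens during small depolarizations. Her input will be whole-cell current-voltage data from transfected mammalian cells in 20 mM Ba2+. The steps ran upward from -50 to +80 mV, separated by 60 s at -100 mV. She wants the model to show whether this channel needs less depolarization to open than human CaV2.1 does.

Question 1: Why might these data mislead the model despite the long rests?

Answer: Trichoplax CaV2 loses Ba2+ current over consecutive pulses even at that spacing. The late, positive steps are therefore underestimated, which probably shifts fitted activation negative. Human CaV2.1 lacks this behavior, so the model could exaggerate how readily the Trichoplax channel opens by comparison.

Question 2: How should she obtain usable parameters?

Answer: She should record both channels with a 50 ms prepulse to -200 mV leading directly into every test step, which stops the loss. She can start with 200 ms tests and 30 s rests at -100 mV, then refit. Trichoplax half-activation should lie around -10 mV in this bath, a value that does not carry over to Ca2+.

Question 3: What should she confirm before running simulations?

Answer: Repeated +10 mV steps should give diminishing Trichoplax Ba2+ peaks without the prepulse and level peaks with it, while leak stays steady. Continued decay suggests an additional cause that she must resolve first.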